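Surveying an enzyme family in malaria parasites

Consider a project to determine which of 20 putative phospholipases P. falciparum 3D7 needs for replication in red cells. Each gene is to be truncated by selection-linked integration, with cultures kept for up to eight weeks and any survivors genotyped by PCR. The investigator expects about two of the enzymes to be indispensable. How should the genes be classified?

This technique can establish dispensability, but a failed selection cannot establish essentiality. Among 3D7 phospholipases, very roughly one dispensable gene in six resists disruption, even on repeated attempts.

With E essential genes, D dispensable genes and a failure rate f among the latter, the expected share of failures that are dispensable is fD/(fD + E). Here, about three of the eighteen dispensable genes would fail alongside the two essential ones. More than half the apparent hits would be false. For another family, strain or medium, estimate f from known dispensable targets.

Classification therefore proceeds in stages. First, accept as dispensable any gene truncated before its functional region in growing parasites that retain no wild-type locus. Next, list all failures as undetermined and check for existing verified knockouts. Finally, remove the functional region of each remaining gene conditionally. In a stable DiCre line, expose synchronous rings to 100 nM rapamycin or DMSO for 3 hours, verify excision and, where measurable, protein loss, and monitor four cycles.

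Assign dispensability if the verified knockout keeps proliferating, and essentiality if it stops.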